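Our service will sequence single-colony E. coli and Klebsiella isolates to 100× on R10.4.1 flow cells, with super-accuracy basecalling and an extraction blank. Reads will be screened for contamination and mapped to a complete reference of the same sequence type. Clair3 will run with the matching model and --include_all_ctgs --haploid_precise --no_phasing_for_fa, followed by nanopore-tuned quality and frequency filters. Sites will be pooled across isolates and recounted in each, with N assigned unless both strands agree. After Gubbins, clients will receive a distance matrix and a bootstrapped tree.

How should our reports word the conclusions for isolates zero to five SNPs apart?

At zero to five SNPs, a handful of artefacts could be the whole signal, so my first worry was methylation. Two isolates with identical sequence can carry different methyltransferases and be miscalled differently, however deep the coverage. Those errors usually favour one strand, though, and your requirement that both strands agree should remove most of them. Errors could also run the other way, so how would a real difference fail to reach the matrix? The recount visits only sites that Clair3 reported in at least one isolate. A SNP dropped in every carrier is never examined, and the isolates look closer than they are.

That gap follows from the design, but its cause came to light only through experiments on the caller, and the evidence is still limited. Clair3 can label real, well-supported SNPs heterozygous even in pure cultures, and --haploid_precise then discards them. How often this happens may depend on the version.

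I would run BCFtools on the same alignments, add its filtered candidates to the pool and repeat your two-strand recount. Supported sites missing from Clair3's list would reveal the loss. Only then would I report: "These isolates differ by X SNPs at the positions compared, using two variant callers. This is consistent with recent transmission or a shared source, but establishes neither without epidemiological evidence. Zero means that no differences were detected."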